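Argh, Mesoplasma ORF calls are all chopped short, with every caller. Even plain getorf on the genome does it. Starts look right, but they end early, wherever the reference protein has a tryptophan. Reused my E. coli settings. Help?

You're using the wrong genetic code. Mesoplasma reads UGA as tryptophan, whereas your E. coli settings (translation table 11) treat it as a stop. Most tryptophans in these AT-rich genomes are encoded that way, so you need table 4.

1. Rerun with the new table. Use -table 4 in getorf, -g 4 in Prodigal or --gcode 4 in Prokka. In getorf, add -find 1 if you want translations from start to stop, since the default runs between stops.
2. Check any other callers and scripts for hardcoded stop codons, leaving only UAA and UAG. Downstream translation needs changing too, such as table=4 in Biopython.
3. Regenerate everything built from the old calls, including ORF indexes, count tables and protein databases. Discard any old list of novel small ORFs, since many will be fragments of ordinary genes.

To confirm, translate one affected gene with table 4 and align it to the reference protein. It should now run through the tryptophans to the expected end.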